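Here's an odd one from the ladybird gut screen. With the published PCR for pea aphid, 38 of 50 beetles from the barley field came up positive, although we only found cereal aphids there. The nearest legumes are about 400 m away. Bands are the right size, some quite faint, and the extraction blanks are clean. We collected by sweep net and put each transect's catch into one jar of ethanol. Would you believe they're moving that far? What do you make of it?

My best bet is that the primers are amplifying cereal aphids. Ladybirds can easily fly 400 m, but aphid DNA usually stays detectable in the gut for only hours to a day or so, so three quarters of your beetles would have to be very recent arrivals. Published primers may never have been tested against your species, and a related aphid would give the same band size with clean blanks.

The quickest check is to Sanger sequence eight to ten products, both strong and faint. Alongside that, run the PCR on each cereal aphid species from the field, neat and diluted, with a pea aphid control. If you used a proofreading enzyme, compare it with plain Taq here, since proofreaders often, though not always, remove the 3′ mismatches that make primers specific. If cereal aphids amplify with Taq, try an annealing gradient up to about 6°C above the published temperature, looking for a setting that loses them but still detects dilute pea aphid. Failing that, change primers or sequence a short, general aphid COI amplicon.

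If the products really are pea aphid, I'd next suspect the shared jars. Beetles regurgitate in ethanol and aphids get crushed in the net, so a few real positives, or a net last used in legumes, could contaminate a whole catch. See whether positives cluster by jar, and test a pellet spun from each jar's ethanol, so don't throw that away. A positive there shows that transfer was possible, though it doesn't prove it happened.

The other possibility is a closer source. Clover, vetch or volunteer beans in the crop or margins can support pea aphids and are easily missed, so beat any you find over a tray.

To settle it, hand collect 20 to 30 beetles into individual tubes and freeze them promptly. Before dissecting the guts, wash them in about 0.5% hypochlorite for a minute and rinse well. If sequence-confirmed positives persist with no local hosts, movement becomes believable, and I'd then sample at increasing distances from the legumes.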